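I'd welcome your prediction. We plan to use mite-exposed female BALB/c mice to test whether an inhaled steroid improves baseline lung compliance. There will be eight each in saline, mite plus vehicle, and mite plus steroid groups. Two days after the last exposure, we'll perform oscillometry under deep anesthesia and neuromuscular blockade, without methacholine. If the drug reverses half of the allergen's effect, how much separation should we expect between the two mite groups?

People usually worry first about breathing efforts corrupting the signal, but your neuromuscular blockade deals with those.

Look instead at how much of the injury your readout can see. A rescue can only be measured within the gap between sick and healthy, and a method that explores a small part of a system's range may shrink that gap to almost nothing.

Your gap is between the saline and vehicle groups, and oscillometry puts it at about 3%. Half of that is 1.5%, which will be lost in the scatter among eight mice. You might discard a useful drug or, seeing treated mice match the saline group, credit a useless one with restoring normal compliance.

Partial pressure–volume loops widen the gap only to about 6%. Full-range loops from degassed lungs widen it to about 35%, probably by starting every lung at the same air volume. Half reversal would then be around 17% of the control value, although whether your steroid achieves that remains to be seen.

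Make full-range compliance the primary outcome. Once oscillometry is finished, maintain deep anesthesia, ventilate with pure oxygen for about five minutes, and occlude for about five, which is terminal. Inflate slowly to 40 cmH₂O, deflate to −10, and measure the deflation slope at 3–7. Get the deficit Δ and its standard deviation from a pilot, then use n ≈ 16[SD/(fΔ)]² per group. With f = 0.5, budget for four times as many mice as you would need just to detect the allergen's effect.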